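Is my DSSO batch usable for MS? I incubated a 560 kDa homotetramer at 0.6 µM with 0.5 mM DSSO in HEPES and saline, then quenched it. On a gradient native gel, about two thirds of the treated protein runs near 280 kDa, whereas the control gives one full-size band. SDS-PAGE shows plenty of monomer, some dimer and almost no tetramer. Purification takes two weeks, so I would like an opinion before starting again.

Calling this batch two-thirds dissociated could cost you two weeks for nothing. That fraction describes the protein after electrophoresis, and a DSSO-treated tetramer can break in a native gel while being intact in your tube. Calling the reaction a failure would be hasty too, since dimers that meet at a small or lysine-free surface may hardly link to each other at any reagent concentration.

You already have the native comparison, so continue as follows.

1. Make the decision by size-exclusion chromatography. Pick a resin that separates 280, 560 and 1,120 kDa, and run both samples on that column at comparable concentrations in physiological buffer. Because shape influences retention, your untreated sample defines where tetramer elutes. If it falls apart as well, use a different solution technique, such as light scattering, at 0.6 µM.
2. If the traces agree, collect the treated peak for digestion. Don't be alarmed if it yields dimers on a fresh native gel. If there are additional earlier or later peaks, retain just the well-resolved tetramer. Start again only if there isn't enough of it.
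3. Compare treated and untreated protein on SDS gels with and without reductant to tell disulfides from DSSO links. Leftover monomer and a weak tetramer band are acceptable.
4. Cut out monomer and oligomer bands and digest them individually. Anything linked in the reduced monomer is intrasubunit. Before labeling a link intersubunit, verify from extracted ion intensities that the monomer lacks it, as identification lists are often incomplete.
5. Measure the links on a structure, if you have one. Expect most to be within roughly 26 Å between alpha carbons. Outliers may indicate motion, an inaccurate model or a mixture of conformations, and an unlinked surface may still be a contact.

This gel behavior is only thinly documented, so your dissociation could be real, which the column will reveal. A matching peak supports a tetramer without proving that its conformation is unchanged.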